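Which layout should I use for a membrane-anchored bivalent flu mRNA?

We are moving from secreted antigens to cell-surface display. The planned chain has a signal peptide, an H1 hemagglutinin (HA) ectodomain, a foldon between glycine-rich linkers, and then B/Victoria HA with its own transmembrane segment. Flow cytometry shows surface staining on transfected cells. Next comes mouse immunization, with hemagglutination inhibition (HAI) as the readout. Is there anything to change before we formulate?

HAI titers arise when an animal makes antibodies that stop HA from binding receptors on red cells, which largely depends on its having seen properly shaped HA. Surface staining shows that your protein arrives, but cannot establish that both halves will raise those antibodies.

The half at risk is B. With another antigen upstream, B HA can elicit weak HAI even when foldons and long linkers separate the domains. It may need a free, correctly processed N-terminus, although that explanation is untested. Your anchor leaves H1 in front of it, and secreted and anchored two-HA fusions tend to perform similarly, so settle the order first.

Rebuild the chain as signal peptide, B ectodomain, linker, foldon, long linker, and H1 carrying the transmembrane segment. Influenza A HA tolerates the downstream position.

Support for this is limited to mice and a narrow strain base, so verify full-length expression and include a group given the two HAs on separate mRNAs. Compare HAI against both strains, and keep the HAs separate if fusion costs potency.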